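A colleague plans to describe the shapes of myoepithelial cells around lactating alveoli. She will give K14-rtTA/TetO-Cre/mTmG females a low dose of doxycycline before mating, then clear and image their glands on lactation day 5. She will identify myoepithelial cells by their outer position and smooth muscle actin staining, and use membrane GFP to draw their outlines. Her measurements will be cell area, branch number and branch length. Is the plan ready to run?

The combination of this driver and a lactating gland deserves a second look. By lactation, K14-rtTA/TetO-Cre gives small labeled luminal clones even in animals that have had no doxycycline. Anyone reading green luminal cells as descendants of pulse-labeled basal cells therefore needs never-induced mice of the same genotype, stage and parity for comparison.

Her conclusions, however, make no use of ancestry. Position and actin staining establish what each cell is, and GFP only shows where its edges lie. A myoepithelial cell is equally good to measure whether it recombined during dosing or weeks afterward. Any green luminal cells will fail her identification criteria and stay out of the data, so an undosed cohort would not change her interpretation.

The ordinary precautions for morphometry are enough. She should choose well-separated green cells that lie wholly within the image stack, sample several regions of each gland, keep the interval since nursing consistent, and summarize the measurements by mouse. I recommend that she run the experiment as designed.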